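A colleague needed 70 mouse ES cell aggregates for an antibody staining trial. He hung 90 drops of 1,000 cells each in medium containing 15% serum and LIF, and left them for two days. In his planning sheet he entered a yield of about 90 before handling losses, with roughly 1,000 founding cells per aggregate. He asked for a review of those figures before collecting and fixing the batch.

His figures are reasonable. Drop number becomes a poor guide to yield in serum-free N2B27, where this many cells typically form several aggregates of mixed sizes. His medium contains serum and LIF, in which the cells of a hanging drop normally come together as one. The ordinary calculation therefore stands: 90 drops × one aggregate × the fraction recovered, with each aggregate founded by approximately 1,000 cells. Recovering four-fifths would cover the 70 he needs. He should collect and fix them as planned.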